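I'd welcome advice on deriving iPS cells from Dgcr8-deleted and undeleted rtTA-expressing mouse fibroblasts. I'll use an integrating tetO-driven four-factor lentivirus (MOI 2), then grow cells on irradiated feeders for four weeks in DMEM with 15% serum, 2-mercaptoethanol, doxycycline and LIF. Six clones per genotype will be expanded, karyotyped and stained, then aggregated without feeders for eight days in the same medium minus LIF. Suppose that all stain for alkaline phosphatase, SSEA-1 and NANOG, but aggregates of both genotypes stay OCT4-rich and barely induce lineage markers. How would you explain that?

The undeleted clones are your best clue. Dgcr8 loss can block differentiation, but it cannot explain their failure too. Normal aggregates should lose much of their OCT4 and induce lineage markers within roughly four to six days, so eight is long enough.

Your aggregation medium removes only LIF, which means it still contains doxycycline. The tetO cassette therefore keeps receiving its induction signal. The factors turn over within roughly hours to a day, but continued synthesis replaces them, and doxycycline readily penetrates aggregates. Lentiviral silencing is too variable to rely on, and your clones have never been selected for independence from the transgenes.

The likeliest explanation is that continued four-factor expression blocks differentiation in both genotypes, with some of the OCT4 coming directly from the vector. Your stains, also obtained on doxycycline, do not establish stable reprogramming. Withdraw it for roughly one to two weeks on feeders with LIF, keep clones that retain endogenous Oct4 and Nanog with vector transcripts off, and then aggregate without either doxycycline or LIF. I would expect the controls to differentiate and the Dgcr8-null clones to remain impaired, but the present experiment cannot show that difference.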